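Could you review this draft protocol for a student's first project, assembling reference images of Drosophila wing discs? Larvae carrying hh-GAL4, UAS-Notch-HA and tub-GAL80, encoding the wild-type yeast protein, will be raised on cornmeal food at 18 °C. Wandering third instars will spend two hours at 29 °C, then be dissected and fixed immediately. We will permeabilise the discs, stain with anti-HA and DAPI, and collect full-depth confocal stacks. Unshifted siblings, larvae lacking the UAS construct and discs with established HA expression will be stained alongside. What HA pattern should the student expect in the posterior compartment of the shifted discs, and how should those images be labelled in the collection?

Let's start with what each component does. The hh-GAL4 driver makes GAL4 in the posterior compartment, where it would switch on UAS-Notch-HA. But tub-GAL80 supplies its repressor everywhere, and we are told that this is the wild-type protein. The familiar shift from 18 to 29 °C works only with the temperature-sensitive variant. Wild-type GAL80 comes from a yeast that grows happily at 30 °C, and it keeps repressing at both of our temperatures.

Could something else turn the transgene on? In yeast, galactose relieves GAL80 repression, but that needs Gal3, which flies lack, so sugars in the food won't do it. UAS constructs usually carry a minimal hsp70 promoter, but it lacks the heat shock elements, and 29 °C is mild anyway. GAL4 is more active when warm, but tubulin-driven GAL80 normally holds it down at this temperature too. We might wonder whether two hours is long enough to accumulate protein, but a longer shift would leave the repressor just as active. Extra Notch could distort the disc, but only if it were expressed.

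Our staining controls cover the remaining ambiguities. Discs with established expression show that permeabilisation and anti-HA detection work, larvae without the UAS construct define background, and unshifted siblings reveal any leak. Full-depth stacks keep us from missing an apical signal.

So we expect no induced HA in the posterior compartment, with shifted discs looking like their unshifted siblings. The real risk is that these images enter the collection as an early Notch induction time point and mislead whoever uses them. If the staining bears this out, we label them "hh-GAL4, UAS-Notch-HA, tub-GAL80 (wild type); 2 h at 29 °C; GAL4 repressed, negative reference". If the student is meant to show induction, we need to switch to tub-GAL80ts and establish the shift duration with that stock.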